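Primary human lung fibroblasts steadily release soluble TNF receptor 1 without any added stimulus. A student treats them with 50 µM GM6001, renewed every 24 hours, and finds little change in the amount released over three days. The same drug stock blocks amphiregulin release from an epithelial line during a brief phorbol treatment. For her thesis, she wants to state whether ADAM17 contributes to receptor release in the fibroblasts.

Her positive control concerns brief, stimulated cleavage of another substrate, whereas her question concerns days of constitutive shedding.

**1. Can she exclude ADAM17?**

She cannot. GM6001 and BB-94 can miss much of this slow shedding even when it requires ADAM17, despite generous daily dosing. Her control does not show that the relevant cleavage was blocked. Evidence for this failure is confined to one receptor and cell type, and its cause is unknown, so she must test her own system genetically.

**2. What should she do next?**

Stable knockdown is the deciding experiment, since siRNA may fade. She should introduce two or more independent lentiviral ADAM17 shRNAs, beginning at one infectious unit per cell with magnetic assistance. Her controls are non-targeting, empty-vector and untransduced cells. After 48 hours, she selects for 48 hours in puromycin (about 1.2 µg/ml, checked by kill curve), then rests the cells for 48 hours.

She next collects fresh medium for 72 hours, blotting for ADAM17 at the beginning and end and taking care over nonspecific flanking bands. Using ELISA values per cell, she computes 1 − (knockdown ÷ non-targeting control) across at least three biological replicates and two isolates. Surface staining cannot replace this measurement.

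Alongside, she compares separate TIMP-1, TIMP-2 and TIMP-3 adenoviruses with empty virus. She titrates the dose and monitors caspase-3 activity because TIMP-3 can kill cells within two to three days.

**3. How should she read the outcome?**

A fall with both shRNAs shows ADAM17 dependence, though it does not prove direct cleavage. Inhibition confined to TIMP-3 is supportive, but TIMP-3 also blocks other proteases. She can dismiss a major role only if strong depletion changes nothing and the confidence interval rules out a meaningful fall, ideally with active TIMP-3 also ineffective. Poor depletion or disagreement between shRNAs leaves the question open.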